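## The chloride optimum moves with ATP

In chromaffin granule membrane vesicles at fixed total magnesium, the external chloride concentration giving peak V-ATPase-driven ATP uptake rises almost linearly with ATP. An ATP series at fixed chloride therefore mixes substrate dependence with a moving optimum. One untested explanation is that ATP interferes with chloride binding to the transporter, but ATP could instead act by lowering free magnesium.

Past the optimum, uptake falls steeply, nearly vanishing above about 50 mM chloride. Lost membrane potential does not explain this, because most of the potential signal persists, and converting the pH gradient into potential does not restore uptake. The cause of this collapse is unknown.

## Match chloride to ATP

Use about 5 mM KCl with 1 mM ATP and 5 mM magnesium acetate. At that total magnesium, raise chloride toward roughly 20 mM as ATP approaches 8 mM.

Regenerate ATP with 0.5 mM creatine phosphate and 10 units of creatine kinase per 0.5 ml assay. Avoid pyruvate kinase regeneration, because its substrate, phosphoenolpyruvate, halves uptake at about 20 µM.

Balance salts with up to 0.1 M potassium acetate or gluconate, which spare ATP uptake but support little pH gradient. Avoid sulfate and phosphate, which each halve uptake at about 3 mM.

## Where the shift applies

The shift is established in bovine vesicles at pH 7.0, with 0.5 to 8 mM ATP and 5 mM total magnesium. Under other assay conditions, uptake can peak near 50 mM chloride. Purified transporter driven by a potassium diffusion potential shows no clear inhibition at high chloride.

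## Locate the peak under other conditions

With other preparations, buffers or magnesium levels, measure uptake in triplicate at 0, 2, 5, 10, 20, 50 and 100 mM chloride at your lowest and highest ATP. Regenerate ATP and balance salts as above, and subtract matched blanks containing 1 µM concanamycin B, a V-ATPase inhibitor. Negligible uptake throughout either curve is inconclusive. If one chloride level gives near-peak uptake on both curves, keep it. Otherwise, set chloride for each ATP level. This check detects a shift without identifying its cause.

## When to keep chloride fixed

For dopamine uptake or acidification in these vesicles, 50 to 100 mM KCl remains appropriate. For ATP uptake, keep one verified chloride level while total ATP and magnesium stay constant. When ATP changes substantially, match chloride to it, or report that your results apply only at the chloride concentration used.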